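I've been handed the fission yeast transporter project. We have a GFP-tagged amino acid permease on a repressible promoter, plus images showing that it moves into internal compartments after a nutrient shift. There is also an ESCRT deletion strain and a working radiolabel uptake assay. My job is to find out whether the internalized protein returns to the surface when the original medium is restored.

My instinct is to add cycloheximide so that fresh protein cannot pass for returning protein. But in budding yeast, that drug makes Fur4 recycling undetectable even in vps37Δ cells that normally recycle it well. I could create my own negative result. That evidence concerns one cargo in one mutant, and the mechanism is unknown, so I must test whether it carries over.

I'll rely on repression, first establishing how long this promoter takes to stop supplying permease. Then I'll record uptake, shift nutrients until the surface clears, and restore the medium in two flasks, only one containing cycloheximide. The Fur4 dose, 0.1 mg/ml, is my starting point. At about 3, 10, 30 and 60 minutes, I'll take images and calculate 100 × uptake / pre-shift uptake.

I'll start with the ESCRT strain, since wild type may simply degrade the cargo.

Recovery only in the untreated flask would indicate the same block, which I could later use to examine internalization separately. Recovery in both would rule out that use. Recovery in neither would tell me nothing about the drug.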